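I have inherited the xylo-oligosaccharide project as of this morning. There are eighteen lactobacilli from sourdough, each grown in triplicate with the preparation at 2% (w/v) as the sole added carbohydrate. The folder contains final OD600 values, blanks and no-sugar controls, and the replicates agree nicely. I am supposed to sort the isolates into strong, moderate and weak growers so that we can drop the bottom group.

Before I discard anything, what do these numbers tell me? They give the yield at 2%. Treating that as each isolate's best assumes that extra sugar is harmless, yet biomass can peak and then fall as oligosaccharide increases. Losing nearly half could put a good isolate in the bottom group, and the replicates would still agree. The evidence for such declines is narrow and may not extend to my lactobacilli, so I need to look for myself.

I'll run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% on a known utilizer and every isolate facing a weak or moderate label. Inoculum and medium strength stay fixed, with no-sugar controls and lactose for isolates that use it. I want biological triplicates followed for about 72 hours, in case a second growth phase comes late.

Then I'll plot blank-corrected final OD against concentration, calculate each shortfall as 1 − (OD at 2% / peak OD), and confirm the peaks independently. My table will show both ODs, their concentrations and any change of grade.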